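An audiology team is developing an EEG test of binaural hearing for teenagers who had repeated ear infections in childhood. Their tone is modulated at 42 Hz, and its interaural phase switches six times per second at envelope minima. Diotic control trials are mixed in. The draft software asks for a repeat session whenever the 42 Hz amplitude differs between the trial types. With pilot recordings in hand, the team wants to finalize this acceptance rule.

Question 1. Could a clean session fail the rule, and in which direction?

It could. The nonsinusoidal switching response has a seventh harmonic at 42 Hz, which combines with the envelope response however long the epochs are. Isolated phase changes suppress the envelope response, but with regular switching a modestly higher reading is the better expectation.

Question 2. Which change would most improve the rule?

The team should modulate at 78 Hz, switching at every thirteenth minimum to preserve six switches per second. Harmonics that high have mostly died away, so a mismatch is less likely to come from the switching itself and trigger a needless repeat.

Question 3. How can they check that this applies to teenagers?

Evidence is thin and mainly from older adults, so they should average complex spectra from epochs of whole switching cycles and inspect 36 and 48 Hz, or 72 and 84 Hz after the change. Switching-related peaks about as large as the between-condition difference make overlap plausible. Acceptance should then depend on nonharmonic noise and artifact rejection rates.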